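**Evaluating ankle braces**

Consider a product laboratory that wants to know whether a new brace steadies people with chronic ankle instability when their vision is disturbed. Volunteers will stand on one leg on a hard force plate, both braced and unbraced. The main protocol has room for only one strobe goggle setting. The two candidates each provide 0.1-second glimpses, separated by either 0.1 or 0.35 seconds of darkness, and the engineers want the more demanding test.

Choosing the longer darkness seems sensible, but it also buys slower flicker. The fraction hidden equals dark time divided by cycle time, and frequency equals one divided by cycle time in seconds. The candidates therefore deliver 50% occlusion at 5 Hz and 78% at 2.2 Hz. Neither is inherently the stronger challenge.

On firm ground, healthy adults sway substantially more once half their vision is interrupted, and further occlusion adds little. With unstable ankles, the faster setting may actually be harder. It is a reasonable provisional choice, although the evidence is slender.

Settle the matter with a pilot in unbraced volunteers from the intended population. Present both settings in counterbalanced order, alongside eyes-open and eyes-closed trials. Express total sway velocity as 100 × (setting − eyes open) / eyes open, and compare the settings with a paired, two-sided test. Examine raw values, order and failed attempts as well. Adopt whichever setting proves harder, or either if they are similar, and report both its occlusion and its frequency. Landing tasks need their own pilot.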